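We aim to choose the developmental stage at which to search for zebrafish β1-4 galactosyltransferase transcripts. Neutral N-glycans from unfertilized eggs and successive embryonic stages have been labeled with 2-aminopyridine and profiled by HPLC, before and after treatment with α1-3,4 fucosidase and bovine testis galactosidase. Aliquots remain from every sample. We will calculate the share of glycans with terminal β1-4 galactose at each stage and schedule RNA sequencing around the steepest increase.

Zebrafish egg glycans can carry a Galβ1-4Gal cap that survives bovine galactosidase and protects the underlying Lewis x from fucosidase. The share of signal that shifts can therefore understate galactosylation despite successful ordinary controls. If capped glycans give way to uncapped ones during development, we could see an apparent increase and sequence the wrong stage.

Before comparing stages, we will obtain LC-MS compositions and flag hexoses exceeding three core mannoses plus one galactose per antenna. Flagged peaks, resistant peaks and partial products will undergo MS/MS for Hex2HexNAc1dHex1. Linkage will be established with a β1-4-specific galactosidase verified on a known Galβ1-4Gal glycan, or by structural analysis. Peaks will count as absent only on positive exclusion, and undecided peaks will remain "resistant, unresolved."

For each stage, the lower bound will be confirmed-present area divided by total area. The upper bound will add unresolved area to the numerator. We will apply no correction factor, because the miss rate is unknown. We will select a window only if the increase holds across these bounds, and otherwise resolve the largest uncertain peaks first.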